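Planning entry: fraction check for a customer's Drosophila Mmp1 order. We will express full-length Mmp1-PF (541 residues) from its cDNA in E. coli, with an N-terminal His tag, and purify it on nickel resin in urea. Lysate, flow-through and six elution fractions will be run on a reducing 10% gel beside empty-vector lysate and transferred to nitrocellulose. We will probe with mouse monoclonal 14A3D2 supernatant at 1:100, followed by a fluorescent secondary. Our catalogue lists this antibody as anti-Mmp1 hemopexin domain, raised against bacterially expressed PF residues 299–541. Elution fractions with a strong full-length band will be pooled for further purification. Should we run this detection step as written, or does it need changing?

We should start with what the antibody was made to see. Its immunogen was PF residues 299–541, and our construct contains that whole stretch from the same isoform. Mmp1 splice forms differ toward the C terminus, so an antibody labelled as anti-hemopexin could really recognize an isoform-specific tail. That would matter if we were expressing another form, but here the epitope should be present wherever it lies. Both proteins are also made in bacteria, so we are not depending on a modification that only fly cells supply.

Then there is what the samples bring with them. Urea, SDS and reductant would destroy a folded epitope, including one held by the hemopexin disulfide, but a bacterial fragment is quite likely to have elicited antibodies to linear sequence. Urea can carbamylate protein on heating, though ordinary handling is unlikely to erase a signal from this much antigen. Imidazole will not disturb the gel appreciably. Mmp1 could also cut itself, but it should be inactive in urea.

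The tag sits at the opposite end from the antibody's target region, which helps us. Prematurely terminated products can bind nickel, and fragments lacking the N terminus can bind antibody, but a purified band near 60 kDa should be essentially intact. If the native signal sequence were processed and took the tag with it, we would see that material in the flow-through. A 10% gel resolves this range well.

The supernatant carries culture medium and perhaps serum, which contribute little at 1:100. Any reaction of either antibody with host proteins should show in the empty-vector lane, and nitrocellulose gives low fluorescent background. The blot will miss unrelated contaminants, but we are only choosing fractions for further purification.

We should run the detection step as written and pool the fractions with a strong full-length band. The antibody's immunogen matches our construct, and we can be fairly confident that it will identify the right fractions.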